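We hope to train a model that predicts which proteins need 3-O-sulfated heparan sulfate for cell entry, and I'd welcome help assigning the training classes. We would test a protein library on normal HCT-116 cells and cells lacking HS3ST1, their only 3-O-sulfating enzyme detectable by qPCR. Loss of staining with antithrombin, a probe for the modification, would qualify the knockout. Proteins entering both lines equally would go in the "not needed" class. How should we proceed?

Rename that class "unaffected by HS3ST1 loss" before training anything. This HCT-116 knockout loses antithrombin staining yet keeps most of its 3-O-sulfated heparan sulfate as measured by mass spectrometry. Whether proteins can use the remainder for entry is an open question, so your proposed negatives could include proteins that need it.

To annotate the classes chemically, quantify both lines and a medium blank by liquid chromatography-tandem mass spectrometry against several labeled 3-O-sulfated standards. With a clean blank and good recovery, list the structures lost. Train the model to predict dependence on HS3ST1 products.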